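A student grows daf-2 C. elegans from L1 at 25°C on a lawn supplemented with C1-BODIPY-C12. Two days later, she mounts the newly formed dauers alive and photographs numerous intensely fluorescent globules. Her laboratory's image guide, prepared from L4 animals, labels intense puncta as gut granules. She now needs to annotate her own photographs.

**Question 1. Should she copy the guide's label?**

No. Gut granules take the strongest label in late non-dauer larvae, whereas the intense globules of day 0 daf-2 dauers are mainly lipid droplets. Copying the guide would misname most of her signal.

**Question 2. How can she test this in her own animals?**

She should photograph daf-2; glo-4 animals, which lack gut granules, on dauer day 0, keeping dye exposure and microscope settings unchanged. A control imaged at L4 would not answer the question. If the globules remain, granules account for little of the pattern, and matching Oil Red O staining would add positive evidence for droplets. If they are lost, they were probably granules, and she should assess droplets in fixed animals.

**Question 3. If the globules remain, what may she write?**

She may write, "Most bright structures in these live day 0 daf-2 dauers, fed dye from L1, are C1-BODIPY-C12-labelled lipid droplets." A qualitative check supports no percentage. Older dauers, other ways of inducing dauer and other dyes need their own validation.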